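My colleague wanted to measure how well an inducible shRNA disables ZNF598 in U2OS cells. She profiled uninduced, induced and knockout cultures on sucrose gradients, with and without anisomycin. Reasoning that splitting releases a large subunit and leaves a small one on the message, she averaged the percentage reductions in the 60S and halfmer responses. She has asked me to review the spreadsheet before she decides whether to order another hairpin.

She should rescore before ordering anything. Her calculation assumes that halfmers disappear without ZNF598, yet anisomycin induces them in knockout cells as well. With half her score assigned to a signal that may barely move, complete inhibition could read about 50%. Rescaling halfmers to the knockout would mostly magnify noise, so they belong in their own column.

She has also omitted two useful signals. ZNF598 loss keeps polysomes higher under stress and holds down 80S along with 60S, although her splitting model would not predict the 80S change.

I recommend integrating these three regions relative to total ribosomal absorbance, with consistent boundaries around the shoulders. For each, she should find Δ by subtracting the matched drug-free value, then calculate 100 × (Δuninduced − Δinduced)/(Δuninduced − Δknockout). She can average regions with clear control separation and estimate uncertainty across biological replicates.

Support for this composite is limited to deletion in one neuroblastoma line. She should therefore verify the three directions in her own knockout, and check that induction alone does not shift the baseline profile.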